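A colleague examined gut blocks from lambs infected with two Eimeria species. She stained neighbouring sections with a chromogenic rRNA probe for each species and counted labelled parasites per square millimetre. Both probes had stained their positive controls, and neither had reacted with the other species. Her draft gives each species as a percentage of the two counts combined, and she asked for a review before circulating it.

These percentages assume equal detection, which her controls do not establish. Either probe may miss parasites in mixed infections, and dividing by the sum would hide the loss. She should stain an adjacent section from every block with a genus-wide Eimeria probe and compare its density, G, with the species densities, A and B. Where A + B matches G within sampling variation, her percentages stand. Where it falls short, she should report 1 − (A + B)/G as unassigned and give the first species' share as a range from A/G to 1 − B/G.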